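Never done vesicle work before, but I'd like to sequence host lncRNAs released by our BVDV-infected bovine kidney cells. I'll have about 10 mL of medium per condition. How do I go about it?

Ten millilitres is workable with a low-input library, but pilot one infected and one mock sample first. Serum is your main trap, because its bovine RNA is indistinguishable from your cells' and it can carry BVDV. Confirm that your cells and serum are BVDV-free, then rinse and collect for 24 hours in serum-free medium, keeping viability above 90%. If the cells struggle, use vesicle-depleted serum.

Spin at 300 g for 10 minutes and 2,000 g for 20 minutes, then filter at 0.22 µm. Under your usual BVDV containment, isolate RNA with a membrane affinity kit such as exoRNeasy. Ultrafiltration followed by size exclusion is better if purity matters more than yield. Treat with DNase, since stray DNA mimics lncRNA, and check on a Bioanalyzer Pico chip. A nanogram or so with a poor RIN is normal.

Use a stranded, random-primed, picogram-input kit with rRNA depletion that works on cattle, as poly(A) selection misses many lncRNAs. Aim for 30 to 50 million read pairs and at least three biological replicates, alongside medium-only blanks and matched cell RNA. Save some material for particle counts and a CD9 or TSG101 blot.

Virions will co-purify, and BVDV RNA lacks a poly(A) tail but will enter these libraries. Sequence the pilot shallowly, align to both genomes, and add depth or viral depletion probes if needed.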